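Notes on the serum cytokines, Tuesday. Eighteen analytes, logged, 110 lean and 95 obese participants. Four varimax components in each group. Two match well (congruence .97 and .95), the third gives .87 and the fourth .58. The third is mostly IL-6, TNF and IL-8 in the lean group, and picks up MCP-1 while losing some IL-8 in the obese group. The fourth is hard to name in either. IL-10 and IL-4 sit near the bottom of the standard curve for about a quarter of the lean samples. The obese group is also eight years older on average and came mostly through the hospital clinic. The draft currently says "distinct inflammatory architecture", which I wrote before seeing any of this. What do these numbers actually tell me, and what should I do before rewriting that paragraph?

My numbers show mostly shared structure, so "distinct inflammatory architecture" has to go. Two components match, the third could still be shared, since separate PCAs each fit their own noise, and the fourth is probably noise.

I'll run parallel analysis first and probably refit with three components and Procrustes alignment, since a surplus component can distort the rest. Next I'll repeat without IL-10 and IL-4, whose floor values can weaken the lean correlations, and adjust for age, recruitment source and plate. Clinic recruitment may prove inseparable from obesity.

To judge the third, I'll standardize within groups and fit both jointly (simultaneous component analysis), forcing identical loadings on two components, then all three. Little lost fit supports sharing. With no firm cutoff, I'll permute labels 1,000 times and see whether that loss is unusually high or the congruence unusually low. MCP-1 earns an exploratory mention if its bootstrapped loading difference excludes zero.

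For now I'll write, "The two leading components were closely similar between groups, with weaker agreement thereafter."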